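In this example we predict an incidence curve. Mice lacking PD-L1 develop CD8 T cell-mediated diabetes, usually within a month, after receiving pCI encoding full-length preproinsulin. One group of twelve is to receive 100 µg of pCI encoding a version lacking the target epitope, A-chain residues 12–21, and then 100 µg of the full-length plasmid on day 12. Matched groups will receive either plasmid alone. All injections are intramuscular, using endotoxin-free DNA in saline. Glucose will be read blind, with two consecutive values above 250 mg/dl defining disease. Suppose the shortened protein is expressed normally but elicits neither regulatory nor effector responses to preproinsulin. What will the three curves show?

Let's follow what each plasmid gives the immune system. The full-length construct supplies A-chain residues 12–21, priming CD8 T cells that attack beta cells unrestrained by PD-L1. The shortened construct lacks that epitope and, by our assumption, induces neither effectors nor regulation against the rest of preproinsulin. On day 12, then, the pretreated mice should still have their pathogenic precursors available, with nothing antigen-specific holding them back.

Could the first injection blunt the second simply because it was a plasmid? Bacterial DNA triggers innate signals, and interferons can reduce expression from a viral promoter. But that response largely subsides over days, we are waiting twelve, and the DNA is endotoxin-free. Naked DNA also has no capsid for neutralizing antibodies to recognize, which is one reason repeat plasmid injections routinely work as boosts. To prevent disease, any leftover effect would have to push a fresh 100 µg dose below the level needed for priming in very susceptible mice. A slight shift in onset is conceivable, but substantial protection is unlikely. We would want an empty-vector pretreatment to interpret protection if it appeared, but we have no reason to predict it here.

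We also need to keep our clocks straight. If the full-length-only group is injected on day 0, the sequential group will lag by twelve days simply because its challenge came later. We should plot both from the full-length injection.

So we draw the shortened-only curve flat, at or near zero. We draw the full-length-only curve rising over the following weeks, with most of the twelve mice diabetic by about a month. The sequential curve essentially overlaps it when timed from challenge, reaching a similarly high incidence by about day 42 of the experiment. Pretreatment gives no meaningful protection.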